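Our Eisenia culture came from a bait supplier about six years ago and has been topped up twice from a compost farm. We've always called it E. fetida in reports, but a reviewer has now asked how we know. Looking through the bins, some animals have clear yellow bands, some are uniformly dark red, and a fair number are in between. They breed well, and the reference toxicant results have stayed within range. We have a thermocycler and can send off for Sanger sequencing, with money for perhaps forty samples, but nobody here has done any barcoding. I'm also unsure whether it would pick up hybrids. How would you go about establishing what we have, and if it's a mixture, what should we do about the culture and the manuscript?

You may well have E. fetida, E. andrei and some hybrids, and colour won't settle it. I'd sequence 20 worms for both mitochondrial COI and nuclear 28S. COI identifies only the maternal line, whereas double peaks at diagnostic 28S sites, or disagreement between markers, suggest hybrids. Some backcrosses will escape detection.

Choose six banded, six red and eight intermediate adults across the bins. Photograph them, house them individually, and preserve a gut-free piece of tail in 95% ethanol. Extract with a tissue kit. For COI, use the Folmer primers LCO1490 and HCO2198 for 35 cycles, annealing around 48 °C, and use published Eisenia primers for 28S. Try four worms and a blank first, diluting the DNA tenfold if amplification fails. The sequencing provider can usually do the cleanup. Compare against sequences from taxonomic studies, since GenBank contains mislabelled Eisenia.

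If it's a mixture, finish current work with it, then restart from verified stock, preferably from another laboratory, and repeat the reference test. Breeding from your typed worms is less reliable because they may carry stored sperm.

Your results should stand, as OECD 222 accepts both species. Describe the animals as a mixed E. fetida/E. andrei culture, give their origin, sequence accessions and reference toxicant results, and say that identification was retrospective, unless you preserved test animals.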